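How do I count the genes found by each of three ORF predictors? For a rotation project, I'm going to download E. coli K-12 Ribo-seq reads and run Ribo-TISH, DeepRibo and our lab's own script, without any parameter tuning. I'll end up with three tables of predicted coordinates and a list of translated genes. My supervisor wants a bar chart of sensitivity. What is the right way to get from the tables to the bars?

Use 70% reciprocal overlap, meaning that a gene and one prediction on its strand each cover at least 70% of the other. Convert the coding coordinates to BED, then run this for each tool:

`bedtools intersect -u -s -f 0.7 -r -a k12_translated.bed -b tool.bed | wc -l`

That count over your total number of translated genes is the bar height.

The rule can decide your chart. With defaults and the best call per start, Ribo-TISH frequently predicts small pieces inside E. coli genes, and looks around ten times more sensitive at 1% overlap than at 70%. Joining on stop position also rewards pieces, since any in-frame piece ends where its gene does. Use the stop only as an extra condition if you care about frame.

Next, swap 0.7 for 0.01 and 0.9. For any tool that plunges between 1% and 70%, open a few of the dropped genes in IGV. Short internal calls mean truncation, while neighboring or overlong ones mean something else is mismatched. Plot the 70% values as your main bars.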